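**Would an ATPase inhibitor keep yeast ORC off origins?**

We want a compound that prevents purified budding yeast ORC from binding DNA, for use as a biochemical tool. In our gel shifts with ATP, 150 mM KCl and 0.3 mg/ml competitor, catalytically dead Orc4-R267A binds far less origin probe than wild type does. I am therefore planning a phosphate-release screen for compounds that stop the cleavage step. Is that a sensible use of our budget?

**Best answer.** Probably not, because that mutant cannot show that binding needs cleavage. It footprints normally in gentle conditions, yet at your salt and competitor levels it misses the approximately sevenfold enhancement wild type gets from holding ATP.

Before ordering compounds, give wild type ATP, ATPγS or no nucleotide, and compare the fraction of probe shifted on one gel. ATPγS suppresses hydrolysis but should bind ORC to the origin about as effectively as ATP. If so, blocking cleavage alone is unlikely to keep ORC off DNA, and you should screen directly for lost binding.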